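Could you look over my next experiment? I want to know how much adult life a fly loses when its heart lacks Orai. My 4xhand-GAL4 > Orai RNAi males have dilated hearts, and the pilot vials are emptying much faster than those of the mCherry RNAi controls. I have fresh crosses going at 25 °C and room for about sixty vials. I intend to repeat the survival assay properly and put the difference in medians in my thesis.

Make one major change: take both wings off every fly, including the mCherry controls, on the day it ecloses.

Your driver is also expressed in the wing hearts, which pump hemolymph through the wings. Using it against Orai produces blistered or torn wings that may catch in the food. Your controls have sound wings, so subtracting their survival leaves that hazard in your answer. Expect intact flies to overstate the deficit around 2.5-fold.

1. Collect adults daily and call each fly's eclosion day zero, since knockdowns may emerge about a day late.
2. Separate the sexes and tally wing defects by genotype. Keep affected flies, because choosing only perfect ones could select for weak RNAi.
3. That day, under brief CO₂, cut both wings near the hinge with spring scissors. Avoid the thorax, legs and halteres, and give both genotypes equal anesthesia and handling.
4. After recovery, keep at most ten per vial at 25 °C. Change food and count deaths every three days, noting anyone stuck.
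5. Set up at least three independent cohorts of about 30 males per genotype, adding more if they disagree widely.
6. For each cohort, subtract the clipped knockdown's Kaplan–Meier median from the clipped control's. This is the figure for your thesis.
7. Keep winged siblings alongside. Their deficit minus the clipped deficit estimates what the wings contribute.
8. Repeat with tinC-GAL4, which spares the wings and should roughly agree with the clipped result. Measure contractility with both drivers, and suspect a noncardiac cause if the milder heart defect accompanies earlier death.

The size of the inflation rests on limited evidence, so rely on step 7 and do not simply divide your pilot result. Wing heart failure and trapping remain likely but unproven explanations, and clipping cannot rule out other tissues that express the driver.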